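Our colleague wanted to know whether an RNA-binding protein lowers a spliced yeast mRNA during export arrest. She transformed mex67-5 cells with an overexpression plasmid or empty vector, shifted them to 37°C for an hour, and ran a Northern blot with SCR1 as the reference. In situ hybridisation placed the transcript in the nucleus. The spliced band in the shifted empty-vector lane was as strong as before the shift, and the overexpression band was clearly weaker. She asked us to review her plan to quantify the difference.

Her plan is sound. An export block can hide repression when the nuclear exosome destroys retained mRNA even in the control, and that situation calls for deleting RRP6. Her empty-vector band stayed strong, however, so there is ample signal to lose and no need for another strain. She should normalise the spliced bands to SCR1, calculate 1 − construct/empty vector, and compare this with repression before the shift. Reports of such depletion are mixed across labs, so she should check the control band again for each new target.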